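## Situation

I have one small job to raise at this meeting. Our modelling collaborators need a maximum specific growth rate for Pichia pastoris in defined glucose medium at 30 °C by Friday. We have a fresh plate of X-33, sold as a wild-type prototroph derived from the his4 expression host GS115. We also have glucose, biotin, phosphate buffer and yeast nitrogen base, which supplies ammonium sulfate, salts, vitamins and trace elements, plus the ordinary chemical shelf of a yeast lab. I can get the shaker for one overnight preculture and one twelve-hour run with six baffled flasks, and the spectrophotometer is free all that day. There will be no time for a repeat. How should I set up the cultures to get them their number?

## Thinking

The simplest design is six replicate flasks of buffered minimal glucose medium. At a typical Pichia doubling time of two to three hours, twelve hours allows four to six doublings, which is enough. The concern is whether anything would make a clean exponential slope fall below the species' maximum.

Ammonium consumption acidifies the medium, but phosphate buffer covers that. The known biotin requirement is also covered. Oxygen and glucose should be ample at low density in baffled flasks, and a preculture still growing in the same medium should minimise lag.

The strain is harder to dismiss. X-33 stands in for wild type but descends from a histidine auxotroph. Prototrophy establishes that it grows without histidine, which does not establish that the restored pathway supplies histidine at full speed. Incomplete restoration would give reproducible but slow growth, and six identical flasks would conceal it. This is a risk inferred from the pedigree, and the strain may well be fine. With no repeat possible, however, testing it is worth more than a fourth, fifth and sixth replicate. Histidine should be on a yeast lab's shelf, and a small supplement contributes negligible carbon or nitrogen beside the glucose and ammonium.

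The run should therefore use three flasks without histidine and three with 40 mg/L. All receive 2% glucose, standard yeast nitrogen base, 0.4 mg/L biotin and 100 mM phosphate at pH 6, filled to a tenth of flask volume and shaken at about 250 rpm and 30 °C. A lightly inoculated, unsupplemented overnight preculture seeds the prewarmed flasks at an OD600 of 0.1. Readings are taken hourly, diluted into the linear range, and the natural logarithm of OD is fitted over each flask's straight stretch.

If the groups agree, the collaborators get the pooled rate and its spread. If histidine clearly speeds growth, they get the supplemented rate as the better estimate of the maximum, labelled accordingly, with the unsupplemented value identified as specific to X-33 in minimal medium.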